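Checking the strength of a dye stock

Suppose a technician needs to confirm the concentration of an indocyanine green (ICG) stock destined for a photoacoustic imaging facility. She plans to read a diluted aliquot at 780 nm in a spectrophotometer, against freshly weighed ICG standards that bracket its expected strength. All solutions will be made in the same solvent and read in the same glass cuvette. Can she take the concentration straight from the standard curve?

She can. The occasion for distrusting an ICG curve is a photoacoustic scan in narrow PTFE tubing. There the dye images as a ring, its two bands become closer in height, and its spectrum lies some 20 nm to the red of the cuvette spectrum. Such a scan calls for neighboring tubes of copper and nickel sulfate to distinguish an instrument fault from a change in the sample.

The technician's measurement, however, is of light transmitted through a glass cuvette. It involves neither a PTFE wall nor intense laser pulses, so whichever lies behind the altered tube spectrum has no bearing on her assay. The stock's eventual use does not affect the reading.

The ordinary procedure therefore applies. She blanks the instrument with solvent, reads the standards, plots absorbance against concentration and interpolates the aliquot. She then multiplies by the dilution factor. If a 200-fold dilution were to correspond to 4 μM, for example, the stock would be 800 μM. She should read at 780 nm as planned and label the stock with the result.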